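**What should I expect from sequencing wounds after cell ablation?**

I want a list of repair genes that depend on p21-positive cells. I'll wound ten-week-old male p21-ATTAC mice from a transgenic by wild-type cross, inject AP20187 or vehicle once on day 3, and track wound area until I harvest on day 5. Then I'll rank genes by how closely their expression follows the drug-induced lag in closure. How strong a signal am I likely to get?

You will probably have no clear lag to rank genes against. In young adult males of this line, dosing on day 3 has no significant effect on closure through day 6. One dose before wounding does slow early closure in homozygotes, though not significantly in heterozygotes, which is what your carriers will be. You could end up ranking noise and overlooking cells that matter.

Labs get differing results here, so establish the phenotype before paying for libraries. Inject 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before wounding and measure closure on days 1–3. Include homozygotes if you can, and compare the drug effect between genotypes directly. In a separate, full-sized cohort, stain for p21 protein 24 hours after injection. Score dermis apart from epidermis, since keratinocyte counts may barely move.

Keep heterozygotes if their dermal depletion is clear and matches that of any homozygotes. Try homozygotes if it is poor, and switch if they deplete clearly more. Then sequence early wounds from the genotype in which you have confirmed depletion.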